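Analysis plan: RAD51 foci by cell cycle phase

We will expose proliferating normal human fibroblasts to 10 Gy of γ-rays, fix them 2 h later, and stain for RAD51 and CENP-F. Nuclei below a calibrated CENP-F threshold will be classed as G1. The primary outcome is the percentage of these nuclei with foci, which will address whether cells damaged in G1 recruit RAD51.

Taken alone, that percentage could credit G1 with foci inherited from irradiated parents that divided before fixation. CENP-F cannot reveal this history, and neither can a short EdU pulse.

Parallel cultures will therefore receive 50 ng/mL nocodazole from 1 h before irradiation until fixation, alongside vehicle and sham controls. After confirming that anaphases and telophases disappear and S/G2 foci persist, we will compare G1 nuclei. If blocking abolishes the signal, we will report carry-over. If nothing changes, we will consider carry-over negligible. After a partial fall, we will attribute at most the remainder to G1.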